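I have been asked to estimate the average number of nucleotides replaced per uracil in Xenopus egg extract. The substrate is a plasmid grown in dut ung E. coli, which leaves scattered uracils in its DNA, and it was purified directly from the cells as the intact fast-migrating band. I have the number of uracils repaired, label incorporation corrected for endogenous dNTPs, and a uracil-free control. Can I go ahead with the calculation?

My one hesitation is topology. Plasmids sealed by ligation in vitro are relaxed, and in egg extract that hides most patches longer than two nucleotides. Such a preparation would need a gyrase-treated comparison. This DNA, however, came intact from bacteria and is already negatively supercoiled, so the concern does not apply and I need no gyrase step.

I will subtract the control's incorporation, convert the remainder to total nucleotides inserted, and divide by the uracils repaired. I will report that average for supercoiled plasmid at the extract concentration used.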